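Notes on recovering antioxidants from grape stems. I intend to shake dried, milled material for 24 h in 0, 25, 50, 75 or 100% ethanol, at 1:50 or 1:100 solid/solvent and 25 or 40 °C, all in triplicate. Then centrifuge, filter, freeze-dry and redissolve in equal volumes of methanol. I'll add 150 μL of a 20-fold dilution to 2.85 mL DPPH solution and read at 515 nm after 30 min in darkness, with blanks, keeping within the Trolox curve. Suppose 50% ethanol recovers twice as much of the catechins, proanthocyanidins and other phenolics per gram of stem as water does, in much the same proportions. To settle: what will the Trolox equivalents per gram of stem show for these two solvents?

The 50% ethanol extract should give roughly twice the Trolox equivalents per gram of stem that the water extract gives, at the same temperature and solid/solvent ratio.

DPPH loses its absorbance at 515 nm as it accepts electrons or hydrogen atoms, and catechins, proanthocyanidins and related phenolics should be the main donors in grape stems. Twice as much of the same mixture will reduce about twice as much radical, provided the readings stay in the linear range. Both extracts are dried and taken up in equal volumes of methanol, so the extraction solvent does not carry through to affect the reaction.

Could the ranking be peculiar to DPPH? Individual phenolics do respond differently in DPPH, ABTS, FRAP and ORAC, so extracts can change places between assays when they differ in composition. Here the proportions are much the same and only the amount differs. Whatever weight an assay gives each compound applies to both extracts and cancels in the ratio. Another assay would give different absolute values but should still favour 50% ethanol by a similar factor, so a second method is not needed to settle this comparison.

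For the calculation, convert the blank-corrected absorbance decrease to Trolox concentration, multiply by the 20-fold dilution and the methanol volume, and divide by the dry stem mass represented. Expected result: about 2:1 in favour of 50% ethanol.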